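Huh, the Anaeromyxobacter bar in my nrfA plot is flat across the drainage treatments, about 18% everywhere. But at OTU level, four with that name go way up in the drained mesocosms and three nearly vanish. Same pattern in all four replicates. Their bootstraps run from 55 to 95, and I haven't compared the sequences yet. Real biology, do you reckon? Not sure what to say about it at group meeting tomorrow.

Probably real, given that all four replicates agree. One genus can carry nrfA from several gene clades, so opposing responses can cancel out in a genus bar. The names are less certain than the pattern. Before tomorrow:

1. Align the seven sequences, checking for frameshifts and chimeras. If risers and decliners are nearly identical, suspect clustering artefacts.
2. Build a quick protein tree with references from the published nrfA clades. Risers and decliners in separate clades would suggest different drainage preferences, while OTUs far from any Anaeromyxobacter reference are probably mislabelled.
3. Replot the OTUs individually by clade, marking those with bootstraps below 80 as unclassified at genus level.

At the meeting, I'd say: "Total relative abundance stays near 18%, but OTUs provisionally assigned to Anaeromyxobacter respond to drainage in opposite directions, consistently across replicates." You'd need nrfA qPCR before claiming absolute changes.

Afterwards, prefix every rank of your reference taxonomy with its clade (CladeX_Bacteria through CladeX_Anaeromyxobacter) and reclassify, so each clade gets its own bar.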